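A test that depends on a particular feature cannot register variants lacking it, and its silence is easily read as absence.

Antithrombin, for example, is used to detect 3-O-sulfate groups on the cell-surface sugar heparan sulfate. It binds only some of the motifs carrying them. A knockout can therefore lose all binding while retaining most of the modification.

Groundwater DNA surveys often screen out contaminants using published lists. Because these chiefly name bacteria, archaea introduced during handling slip through and pass for residents. The mechanisms differ, but each screen covers less than its user assumes.

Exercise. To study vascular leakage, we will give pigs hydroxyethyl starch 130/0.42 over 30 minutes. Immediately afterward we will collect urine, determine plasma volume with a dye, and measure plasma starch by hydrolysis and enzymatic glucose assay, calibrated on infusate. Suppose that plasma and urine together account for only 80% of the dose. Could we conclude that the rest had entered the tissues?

Solution. The argument treats whatever is undetected as gone, although the detector is selective. Like antithrombin or the list, the enzyme covers one class only, here unsubstituted glucose. Calibration allows for the remaining units only while their proportion stays fixed. It actually rises, probably because lightly substituted starch is cleaved and cleared first. Starch still in plasma is thus assigned to the tissues, and this could explain much of the deficit.

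Half an hour is not too soon for this error. In pigs, most of the rise has occurred by the end of infusion, and a total-glucose assay reads roughly 15–30% higher from that sample through four hours. Reassay the hydrolysates with o-toluidine against identically processed infusate. Confirm that the two methods agree on ice-cold spiked blank plasma processed immediately, then rebuild the balance from the o-toluidine values before attributing anything to leakage.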